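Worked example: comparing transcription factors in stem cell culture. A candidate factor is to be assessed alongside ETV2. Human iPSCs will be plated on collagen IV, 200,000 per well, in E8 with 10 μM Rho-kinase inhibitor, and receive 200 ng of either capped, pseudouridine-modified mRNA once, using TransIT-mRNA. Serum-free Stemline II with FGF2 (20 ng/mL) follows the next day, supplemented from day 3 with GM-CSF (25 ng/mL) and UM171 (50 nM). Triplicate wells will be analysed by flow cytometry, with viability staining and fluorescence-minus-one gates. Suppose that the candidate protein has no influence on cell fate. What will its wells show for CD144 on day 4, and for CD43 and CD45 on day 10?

Let's start with the RNA. Some stays in the medium, some is degraded in endosomes, and some reaches the cytosol and is translated for a day or two. In the ETV2 wells, that pulse switches on an endothelial programme with blood-forming potential. In the candidate wells, the protein does nothing to fate, so we are left with whatever the delivery and medium do.

Could delivery itself make blood? Transfection reagent and synthetic RNA can cause stress and innate immune signalling. But we give one small dose, pseudouridine dampens RNA sensing, and pluripotent cells have weak interferon responses. To change our answer, that stress would have to carry a sizeable share of cells through mesoderm, haemogenic endothelium and blood specification. Some cell death is far more plausible.

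Now we follow the survivors into Stemline II. They lose the TGF-beta support of E8 and may drift out of pluripotency, so we should ask whether the medium finishes the job. FGF2 and collagen IV support survival and attachment, but we have added no BMP4, Wnt agonist or VEGF to drive mesoderm and endothelium. GM-CSF and UM171 act on blood progenitors once those exist, and here they have almost nothing to expand. Rare spontaneous endothelial cells are possible, but most cells should remain pluripotent-like, differentiate into other lineages or die.

Finally, we harvest. Blood cells float, so we collect the supernatant as well as the attached layer, and dissociate gently to preserve CD144. Losses here would mainly shrink the ETV2 signal, while viability staining removes the dead cells most likely to give false positives.

We therefore expect the candidate wells to be at or near background for CD144 on day 4, roughly a percent or less, with essentially no CD43 or CD45 population on day 10. The ETV2 wells should show a clear CD144 population, followed by floating CD43-positive cells, many also expressing CD45.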